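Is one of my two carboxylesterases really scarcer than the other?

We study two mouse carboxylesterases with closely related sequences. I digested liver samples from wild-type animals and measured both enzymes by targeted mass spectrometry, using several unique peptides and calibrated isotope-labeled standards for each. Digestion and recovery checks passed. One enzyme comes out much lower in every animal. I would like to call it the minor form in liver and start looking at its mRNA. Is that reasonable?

These signals come from protein that the liver made from its own genes, so they reflect the natural balance of synthesis and degradation. Your reading is reasonable.

A gap between relatives can mislead when both are expressed from plasmids. One backbone may suit the two coding sequences very unequally, and the gap can disappear in a vector with another 5′ untranslated region. Such experiments need that second vector before any work on mechanism. You sampled wild-type tissue, where no construct could have created the difference, so recloning would tell you nothing about it.

For each peptide, multiply the light-to-heavy signal ratio by the amount of standard added, and divide by the mass of protein digested. Confirm that the readings fall within the calibrated range and that peptides from the same enzyme agree. Combine those peptides, calculate the ratio between the enzymes within each mouse, and report the geometric mean with its confidence interval. Then call the lower one the less abundant of the two in liver, and go ahead with the mRNA work.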